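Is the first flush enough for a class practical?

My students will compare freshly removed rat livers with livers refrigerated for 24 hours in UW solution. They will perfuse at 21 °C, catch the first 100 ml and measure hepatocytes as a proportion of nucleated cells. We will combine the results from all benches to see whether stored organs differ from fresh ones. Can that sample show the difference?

Best answer: Yes, it can. The trouble with first flushes comes when you need to tell moderate injury from severe injury. A rat liver group stored for 72 hours gives an early hepatocyte proportion about eight times lower than a group stored for 24, which makes it look healthier. For that comparison, you would set the flush aside and sample after 3 hours of recirculation.

Your longest storage is 24 hours, and your comparator is fresh tissue. The first flush clearly separates those two conditions, so there is no need to keep the class waiting through a long perfusion.

Have every bench collect the same volume and use the same gates. Count whole, nucleated cells that are positive for ASGR1 and negative for leukocyte and endothelial markers as presumed hepatocytes. Divide by all nucleated cells, and write down the absolute counts as well. Combining the class results is sensible, as day-old livers vary a good deal. Go ahead with the first flush, and expect the stored group to read higher.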